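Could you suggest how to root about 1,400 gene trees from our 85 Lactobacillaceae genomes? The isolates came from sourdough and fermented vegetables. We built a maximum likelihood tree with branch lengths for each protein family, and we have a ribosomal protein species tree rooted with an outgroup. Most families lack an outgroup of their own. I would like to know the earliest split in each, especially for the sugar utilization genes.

The usual approach is duplication-transfer-loss parsimony at default loss/duplication/transfer costs of 1/2/3, but that makes transfer too cheap for good rooting. Costs of 1/2/5 work better, even where transfer is common. Heavy transfer defeats either setting and drives roots toward the tips, so sort your families first.

1. Root everything by minimal ancestor deviation (MAD). It picks the position minimizing the root mean square of 2d(a,i)/d(i,j) − 1 over all leaf pairs i and j, where a is their common ancestor under that root and d is path length.
2. Reconcile those rooted trees with your species tree, and divide each transfer count by the number of leaves.
3. Up to roughly 0.05 transfers per leaf, reroot by parsimony at 1/2/5. Stretch that to 0.1 only for nearly error-free trees. Otherwise keep MAD, which is little affected by transfer or reconstruction error.

Keep those MAD roots even if their reconciliation scores are slightly worse. Do inspect sugar genes with very uneven rates, because MAD weakens as lineages depart from a molecular clock.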